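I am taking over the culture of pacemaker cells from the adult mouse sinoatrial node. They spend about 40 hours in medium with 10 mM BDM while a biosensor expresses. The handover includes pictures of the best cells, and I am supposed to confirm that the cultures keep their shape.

Only the best cells were photographed. A few stay fresh-looking in BDM even while the population shortens and rounds as though no uncoupler were present. I will switch to 20 µM (S)-nitro-blebbistatin to retain both length and spindle fraction. Plain blebbistatin, around 6.5 µM, retains length but sacrifices some spindles.

Findings vary among laboratories, so I will test these alongside BDM and untreated cells. Using random wide fields at 0 and 40 hours, I will measure midline lengths and calculate 100 × elongated cells / all cells, counting the round ones too.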